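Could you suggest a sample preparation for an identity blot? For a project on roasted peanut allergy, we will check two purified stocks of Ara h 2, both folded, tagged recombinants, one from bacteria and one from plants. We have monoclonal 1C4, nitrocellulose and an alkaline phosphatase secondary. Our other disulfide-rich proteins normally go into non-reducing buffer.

Whenever one antibody judges material from different sources, I ask whether it sees every form, since an unrecognised form looks like an empty lane. In developing mouse heart, for instance, common antibodies to "total" vinculin miss a phosphorylated pool, possibly because its shape differs.

For that trouble to arise, the overlooked form has to be among your samples. With 1C4, it is natural Ara h 2 from roasted peanuts, which can stay blank until reduced. Both your stocks are folded recombinants, and 1C4 detects the bacterial and plant versions under either condition.

Your normal buffer will therefore do. Heat at 95 °C for 10 minutes, load 2 µg per lane, and use 1C4 at 1:1,000 and the secondary at 1:5,000. Develop with BCIP/NBT, expecting the tags to put the bands slightly above 16–18 kDa.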